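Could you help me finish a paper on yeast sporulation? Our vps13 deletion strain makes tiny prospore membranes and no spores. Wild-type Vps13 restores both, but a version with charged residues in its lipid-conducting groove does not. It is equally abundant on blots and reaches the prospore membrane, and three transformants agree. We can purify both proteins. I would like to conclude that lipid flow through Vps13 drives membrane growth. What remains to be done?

First find out whether your mutant still holds two membranes together. Vps13 tethers as well as transfers, and it could reach the prospore membrane without capturing the ER. Some transfer-deficient mutants of its relative ATG2A reportedly tether poorly. That rests on one unquantified in vitro observation and may not extend to Vps13, so test your own protein.

1. Immobilise membranes on beads, add fluorescent liposomes, and compare capture with wild type, mutant and no protein.
2. Titrate both proteins, because a saturating dose can make a weak tether look normal.
3. Measure transfer by dequenching, with matched lipids, vesicle sizes and partners. Use donors containing 2% each of NBD- and rhodamine-labelled lipid, and divide NBD fluorescence by its value after detergent. This cannot replace the capture test, since weak tethering also lowers transfer.

If capture is preserved and transfer is lost, your data support a requirement for transfer. If capture is reduced or unmeasured, say that the residues are needed beyond targeting and that impaired tethering cannot be excluded. More transformants would not change that.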